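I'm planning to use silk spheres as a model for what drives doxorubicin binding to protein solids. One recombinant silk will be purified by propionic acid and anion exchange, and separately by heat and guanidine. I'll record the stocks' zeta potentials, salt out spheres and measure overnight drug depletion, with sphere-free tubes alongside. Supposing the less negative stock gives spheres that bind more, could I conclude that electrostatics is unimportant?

Drug sticking to the plastic would be most people's objection, but your sphere-free tubes account for that. My difficulty is that you would measure the proposed cause in one physical state and its effect in another. When molecules pack together, some groups are buried and others exposed, and their earlier treatment may influence which. Even the order of two samples can change.

Your argument needs the less negative solution to yield the less negative solid, and with these routes the reverse can happen. Acid-extracted silk that never meets guanidine can be less negative while dissolved, yet form spheres about twice as negative, which bind roughly 1.7 times as much doxorubicin. The binding figure is tentative, and extra beta-sheet in the stock is only a possible explanation. Still, you could end up dismissing electrostatics with a result that favors it.

Interpret binding against the zeta potential of the spheres themselves, measured in 10 mM NaCl. Incubate 1 mg overnight in 1 ml of 25 µg/ml doxorubicin, and run net-neutral rhodamine B in parallel. A gain confined to doxorubicin would point toward charge rather than extra pore surface alone, without excluding hydrophobic binding. You can also remove the size and texture differences by precipitating both stocks, redissolving them in 6 M guanidine thiocyanate and dialyzing. That isn't known to equalize charge or loading, so measure both again on the resulting spheres.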